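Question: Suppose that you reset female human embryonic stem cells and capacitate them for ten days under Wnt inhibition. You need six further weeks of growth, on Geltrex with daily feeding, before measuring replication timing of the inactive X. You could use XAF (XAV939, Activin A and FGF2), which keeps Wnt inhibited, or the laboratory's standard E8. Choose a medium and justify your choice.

Model answer: The experiment sets up a state in one phase and depends on its survival through a second. It is tempting to make the second phase resemble the first. However, establishment and maintenance can have different requirements, so resemblance is no evidence of protection, and each condition must be judged by how long the state lasts in it.

Here the state is X inactivation, and XAF is the medium that offers continuity. Which medium preserves it better cannot be deduced from the recipes. In practice, erosion is roughly twice as common in XAF by three weeks, and XIST expression is lost by about seven, while it holds up in E8. The evidence comes from a single line, and the media differ too widely to blame XAV939. After six weeks in XAF, many supposedly inactive chromosomes would probably be eroded, and their timing would be wrongly reported as that of an intact inactive X.

I would therefore bank cells after capacitation and expand in E8 at 5% oxygen. Since E8 only slows erosion, I would follow XIST by qPCR every few passages. At baseline, three weeks and harvest, I would combine H3K27me3 staining with XIST and XACT RNA-FISH. Biallelic XACT alone would not disqualify a cell, because it can outlast inactivation. I would score loss of both XIST and the H3K27me3 domain as erosion, and return to the bank if that fraction kept rising.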